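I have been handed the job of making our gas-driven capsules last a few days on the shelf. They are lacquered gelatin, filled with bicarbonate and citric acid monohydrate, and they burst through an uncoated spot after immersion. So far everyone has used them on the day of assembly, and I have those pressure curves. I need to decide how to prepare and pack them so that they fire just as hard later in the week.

I should dry the assembly air and leave the acid undried. That means filling and foil-sealing at 15–19% relative humidity, then storing at room temperature without desiccant. Drying the powder is tempting, but its water helps make gas quickly. The wet outlet seems to weaken while it waits, so I could lose over half my pressure. If steady timing forces me to dry the acid too, I will shield the outlet with an enteric coat while pressure builds. The evidence is thin, so I will compare fresh and stored curves myself.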